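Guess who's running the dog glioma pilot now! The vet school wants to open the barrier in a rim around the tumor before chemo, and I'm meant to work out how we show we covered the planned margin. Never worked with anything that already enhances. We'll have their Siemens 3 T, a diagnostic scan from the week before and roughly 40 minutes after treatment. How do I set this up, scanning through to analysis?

Compare enhancement before and after treatment, scoring only the margin that didn't already enhance.

1. On the diagnostic scan, outline the tumor and agreed rim (say 5 mm), excluding ventricles, vessels and bone.
2. After treatment, run 1 mm 3D T1, inject 0.1 mmol/kg gadolinium, and repeat at 5 and 15 minutes. Match the baseline coil, sequence, dose and delay. Fit SWI and FLAIR around these for bleeding and edema.
3. Register everything in 3D Slicer and subtract the two days' percent enhancement maps.
4. Report the percentage of rim exceeding the contralateral mean by three standard deviations, plus the largest gap.

Ask now to add your T1 protocol to the diagnostic visit. Consider T1-SPACE (3D turbo spin echo), which darkens flowing blood so fewer vessels mimic opening. Its benefit varies between setups, so check it against gradient echo in your first dog. Tumor growth or steroid changes alter enhancement, so if either is likely, repeat the baseline the day before treatment.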